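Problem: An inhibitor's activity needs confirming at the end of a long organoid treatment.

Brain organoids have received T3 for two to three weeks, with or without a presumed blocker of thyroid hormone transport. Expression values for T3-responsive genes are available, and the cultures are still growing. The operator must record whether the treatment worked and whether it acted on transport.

T3-responsive transcripts can exceed T3-only levels under chronic co-treatment with either silychristin, an MCT8 blocker, or a deiodinase inhibitor. Their direction therefore cannot settle either question.

Remedy: Assay medium 72 hours after a complete change, alongside organoid-free T3 medium. Depletion is one minus the ratio of T3 with organoids to T3 without. Less depletion than with T3 alone indicates inhibition, provided size and apoptosis are comparable. Next, find 3,3′-T2 as a fraction of 3,3′-T2 plus 3′-T1. An unchanged fraction points towards transport, and a high one towards deiodination. Evidence is limited, so verify with silychristin and iopanoic acid controls.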